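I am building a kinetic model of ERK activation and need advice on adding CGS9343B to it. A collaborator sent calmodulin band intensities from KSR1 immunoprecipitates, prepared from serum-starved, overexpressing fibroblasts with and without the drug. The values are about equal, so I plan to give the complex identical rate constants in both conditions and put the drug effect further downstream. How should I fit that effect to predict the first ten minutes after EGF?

Get stimulated binding data before fitting anything. Equal resting values are just what you would see if the drug acted on EGF-triggered dissociation. EGF can empty KSR1 of calmodulin in about a minute, while CGS9343B holds occupancy near its starting level. Your model would miss this and assign the effect to the wrong reaction.

Ask for vehicle samples at 0, 1, 5 and 10 minutes of EGF, then matched vehicle and drug series in three independent experiments. Immunoprecipitation in 1 mM calcium is suitable because the difference can outlast sample processing. Request receptor activation, viability and abundance controls too.

Fit R, the calmodulin-to-KSR1 ratio relative to starved vehicle. A change from baseline near −1 indicates total release, and one near 0 indicates retention. If the drug causes retention, keep the basal constants shared and add an EGF-dependent release term that it inhibits. Release completed by one minute only sets a lower bound on that rate.

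Treat the term as provisional, since direct stabilization is unproven. Test another antagonist class and endogenous KSR1 before extending the model.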